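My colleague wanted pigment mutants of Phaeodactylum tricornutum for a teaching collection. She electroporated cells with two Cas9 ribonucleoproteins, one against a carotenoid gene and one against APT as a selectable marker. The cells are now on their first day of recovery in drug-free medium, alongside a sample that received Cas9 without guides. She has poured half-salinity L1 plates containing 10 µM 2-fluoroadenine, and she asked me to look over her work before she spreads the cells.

The delivery and control are fine, but I would pour new plates containing 5 µg/ml adenine along with the 10 µM 2-fluoroadenine. With the drug alone she is likely to recover substantially fewer APT knockouts. Only some of those will also carry the pigment edit, so she needs all she can get.

Her recipe is understandable, because adenine inhibits wild-type Phaeodactylum and the mutants have lost the enzyme that salvages it. Neither fact predicts how newly edited cells fare on the drug. For reasons still unexplained, more of them form colonies when adenine is present, and unedited cells are still suppressed.

Her existing plates can serve as a comparison, which is useful because the size of the benefit is poorly established. After the second recovery day, she should spread half the cells on each recipe at several densities, with the guideless sample on both. After two weeks or longer, she can restreak and genotype both alleles of each gene. She should score each recipe as colonies times the confirmed edited fraction, divided by cells spread.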